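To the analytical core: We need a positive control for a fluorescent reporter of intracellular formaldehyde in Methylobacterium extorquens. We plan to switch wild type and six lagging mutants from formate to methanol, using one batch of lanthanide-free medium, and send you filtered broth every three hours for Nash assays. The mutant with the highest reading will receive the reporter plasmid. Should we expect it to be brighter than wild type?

Thanks for the outline. Uneven lanthanide exposure is the usual concern when comparing formaldehyde among these strains, but your single batch of medium takes care of that.

We would be more cautious about choosing a standard for one compartment by measuring another. What appears beyond a cell envelope depends both on the concentration behind it and on how easily material crosses. Picking the highest external value can therefore select for poor retention.

Here the reporter responds to formaldehyde in the cells, while our assay sees what has left them. If your winner simply loses metabolites readily, you will have overestimated its contents. It could be no brighter than wild type, and you might discard a reporter that was telling the truth.

So we can't predict brightness from broth. Some lagging mutants do accumulate formaldehyde, but a mutant can also reach several times the wild-type level externally while remaining viable and normal internally.

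Please choose the control from pellets. Start the methanol cultures near OD600 0.2, since they will add little biomass while lagging. At each time point, record OD600, plate for viability, spin 5 mL promptly at 16,000 × g, and draw off all the liquid. We'll resuspend in a small, measured volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, bead-beat, and assay the cleared lysate with Purpald. Send cell counts and mean cell volumes so that we can calculate internal concentrations, then put the plasmid into a strain whose internal peak clearly exceeds wild type's.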